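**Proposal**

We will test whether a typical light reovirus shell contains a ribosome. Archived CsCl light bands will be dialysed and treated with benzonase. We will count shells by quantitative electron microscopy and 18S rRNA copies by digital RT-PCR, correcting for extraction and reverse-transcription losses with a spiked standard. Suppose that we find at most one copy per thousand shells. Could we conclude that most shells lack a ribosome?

**Review**

Readers will ask whether RNA was simply lost, but the spiked standard accounts for that.

A subtler issue is that the whole fraction's RNA is assigned to the particles in it. Such accounting inflates contents whenever neighbouring material comes along. It may well happen here, since cellular rRNA can persist through purification and benzonase without capsids. A claim that ribosomes are trapped would need, as a start, enrichment over the same gradient position from capsid-free cells.

This proposal, though, seeks an upper limit. Outside RNA can only add copies, so removing it would push the true figure further below one per thousand. Even if every copy were enclosed, about 99.9% of shells would have none.

The conclusion would hold. Run the measurement as written, and report the ratio as a ceiling.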